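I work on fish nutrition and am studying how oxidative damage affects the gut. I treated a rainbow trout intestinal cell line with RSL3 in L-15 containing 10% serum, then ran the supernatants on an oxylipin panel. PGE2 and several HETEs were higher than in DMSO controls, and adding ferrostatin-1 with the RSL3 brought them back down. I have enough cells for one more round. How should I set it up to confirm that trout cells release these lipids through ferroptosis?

Your most valuable addition is a group given ferrostatin-1 alone. The drug can reduce prostaglandin output in healthy cells. If it halved all production while RSL3 doubled it, co-treatment would match DMSO even though the RSL3 response was intact. This suppression is known from mouse fibroblasts, so you need to measure its size in trout cells.

1. Run DMSO (V), RSL3 (I), ferrostatin-1 (F), both drugs (IF) and medium without cells (M) side by side, using several independent cultures. Match the serum and incubation time, and record cell numbers and death.

2. Estimate basal suppression from F/V. If it is negligible, your original reading of the rescue stands. Check that F is above the quantification limit, since you will divide by it.

3. Fit a two-way ANOVA to log concentrations from the four groups with cells. The RSL3-by-ferrostatin interaction compares I/V with IF/F. If IF/F is near one and clearly below I/V, the rise is blocked beyond the basal effect. Similar ratios leave ferroptosis dependence unresolved. Report confidence intervals and absolute concentrations.

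4. Call a lipid released only if I exceeds both V and M. Serum supplies oxylipins that living cells consume, so your HETEs could be higher simply because dying cells stopped removing them. This can affect much of a panel.

5. Corroborate with a second inducer, such as erastin, and a genetic rescue, such as FSP1 overexpression with its own uninduced baseline. Measure the lipids themselves, because ptgs2 mRNA does not establish release. Both rescues stop peroxidation and death together, so neither proves that death is required.

6. If you want to claim specificity for ferroptosis, compare other death pathways using TNF-free triggers, since TNF can itself raise PGE2.

Should you later transfer these media to macrophages, keep the F group, which can alter their IL-6 response by itself.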